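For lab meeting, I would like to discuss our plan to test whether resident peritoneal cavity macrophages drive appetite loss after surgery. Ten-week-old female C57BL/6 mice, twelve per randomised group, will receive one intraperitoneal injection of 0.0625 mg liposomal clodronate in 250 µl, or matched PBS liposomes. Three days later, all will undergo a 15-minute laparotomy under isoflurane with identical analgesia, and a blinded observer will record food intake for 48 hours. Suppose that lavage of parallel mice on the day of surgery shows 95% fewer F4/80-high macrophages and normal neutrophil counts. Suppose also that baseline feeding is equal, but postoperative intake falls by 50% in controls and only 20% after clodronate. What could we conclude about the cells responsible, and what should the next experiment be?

The tempting reading is that cavity macrophages drive the appetite loss, since depletion reduces it by 50 − 20 = 30 percentage points. Let's see what else could produce that.

Randomisation, blinding and identical anaesthesia and analgesia deal with the main procedural biases. PBS liposomes control for the injection and lipid load. Equal baseline feeding argues against general sickness or appetite stimulation, and normal neutrophil counts argue against ongoing acute peritonitis.

But lavage tells us only what happened in the cavity. Intraperitoneal liposomes can reach omental macrophages and drain through lymphatics into the blood, exposing the liver and spleen. Macrophages there could also contribute to the cytokine signals that suppress feeding. Our low dose may favour local depletion, but it does not establish it, and three days is too short to assume that depleted tissue macrophages have recovered. Losing Kupffer cells, for example, might give us the same feeding result with the same lavage.

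Repeating the depletion would leave that ambiguity intact. Restoring just the cavity population would test it, because appetite loss should return if those are the missing cells that matter.

Assuming the difference is statistically sound, we can conclude that clodronate-sensitive phagocytes contribute to postoperative appetite loss, with their location still unresolved. Our next experiment should be an add-back: give depleted and control mice either purified resident peritoneal macrophages from congenic donors or vehicle, then repeat the surgery and blinded feeding measurements. I expect at least partial return of the appetite loss, but am much less sure of that than of phagocyte involvement.

We should take two precautions. In parallel mice, we should confirm that the transferred cells persist in the cavity, since residual clodronate could kill them. In those same animals, we should count liver, spleen and omental macrophages on the day of surgery to learn how far the depletion reached.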